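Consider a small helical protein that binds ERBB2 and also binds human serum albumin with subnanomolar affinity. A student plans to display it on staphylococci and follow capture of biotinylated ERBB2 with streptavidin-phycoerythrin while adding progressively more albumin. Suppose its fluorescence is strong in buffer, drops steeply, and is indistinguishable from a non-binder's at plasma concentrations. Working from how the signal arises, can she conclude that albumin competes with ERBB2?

Fluorescence above background comes from target held by the displayed protein. Albumin can therefore change it by blocking target binding or by changing the signal obtained from proteins that still bind.

The second effect occurs in this assay: high albumin raises the signal of continuing binders while leaving non-binders at background. A level or rising curve could thus combine an upward shift with partial competition. Interpreting such curves requires an unrelated ERBB2 binder with no albumin affinity throughout the titration.

Now consider the directions of the two effects. Competition lowers the signal, and the baseline shift raises it. The shift can conceal a loss, but whatever its mechanism, it cannot produce a collapse.

Her protein binds albumin tightly, so it will be essentially saturated at plasma concentrations, and its supposed ERBB2 signal falls all the way to background. Allowing for an upward shift would leave that conclusion intact. She should plot the titration beside her ordinary negative control and report the collapse as competition by albumin.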